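Read a dopamine transporter scan hastily, and you may credit a small-headed patient with healthy binding. Scaling to a template leaves that patient's striatum oversized, so a fixed number of brightest voxels samples only its intense core. The score reads high and can hide disease.

Another brain measure, the ALPS index, estimates water movement alongside vessels. Nerve fibres running in the same direction add to the signal, so people with more such fibres seem to have more movement. Both scores respond to something nobody meant to measure.

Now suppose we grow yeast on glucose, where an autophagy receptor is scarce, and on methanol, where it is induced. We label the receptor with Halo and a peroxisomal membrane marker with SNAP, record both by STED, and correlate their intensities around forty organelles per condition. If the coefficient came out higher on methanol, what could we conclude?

Our groups differ in a second quantity that feeds the score. Whenever that happens, the group with more of it can seem to have more of the property we wanted.

Here that quantity is receptor abundance, our equivalent of small heads or extra fibres. Tags mark only some molecules, and STED collects few photons per spot, so the glucose profile probably reflects chance detection. Such noise drags correlation towards zero. We could announce recruitment to the marker's domains when there is merely more receptor.

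A scarce protein can be visibly on the membrane in STED and still be too patchy to correlate. Since repeat frames can correct for photon noise but not for unlabelled molecules, change the acquisition. Move Halo, which labels more densely than SNAP, to the membrane marker, and image that by STED. Record the receptor as a GFP fusion in confocal mode, and sample both along the STED contour. This choice rests on signal quality, so pilot it on glucose. Report receptor intensity beside each coefficient, and never read near-zero values from dim organelles as independence.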